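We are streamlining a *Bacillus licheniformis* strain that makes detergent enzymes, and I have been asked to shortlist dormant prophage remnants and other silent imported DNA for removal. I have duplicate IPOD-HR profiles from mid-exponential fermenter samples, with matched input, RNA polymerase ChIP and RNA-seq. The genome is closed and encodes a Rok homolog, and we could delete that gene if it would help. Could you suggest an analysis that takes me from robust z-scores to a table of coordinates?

Your best candidates may lie below zero, so plan on two tables. In *Bacillus subtilis*, Rok-bound DNA is depleted from the interphase. Likewise, AT-rich imported DNA overlapping H-NS sites in *Vibrio cholerae* often forms long troughs, while positive domains there have more GC and favor metabolic genes. Picking only high scores could give you a shortlist of quiet metabolic operons and leave the prophages behind.

1. Make two smoothed tracks, using 256 bp and 512 bp windows.
2. Take the 90th percentile of the 256 bp track as a starting cutoff, or the 75th for a generous list. Start domains where the 512 bp track has a median above that cutoff over 1,024 bp or more. Grow them while this holds, without crossing zero.
3. Build the second table by multiplying the scores by −1 and repeating the search with freshly computed cutoffs.
4. Check every entry in that table against IPOD versus input, before polymerase is subtracted. Drop those with no depletion there. Your heavily transcribed enzyme genes could look negative purely through subtraction.
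5. In both tables, retain regions that are weakly expressed, appear in both replicates and have adequate unique input coverage. Repeats that map badly count as missing data.
6. Test each table against the rest of the genome for AT content, mobile elements and any known Rok sites by shuffling intervals of the same lengths. Apply no composition filter beforehand, or the test becomes circular.

I cannot promise that your Rok behaves like its relative, and the idea that such complexes partition elsewhere during extraction is unproven. Look at any island you already know to be silenced to learn its sign under your protocol.

The *rok* deletion is worth making. Keep the parental boundaries and ask, region by region, whether transcripts and polymerase increase, because an average can hide a few responders. Expect Rok-dependent troughs to become shallower. Until you have that evidence or direct binding data, label the assignments provisional.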